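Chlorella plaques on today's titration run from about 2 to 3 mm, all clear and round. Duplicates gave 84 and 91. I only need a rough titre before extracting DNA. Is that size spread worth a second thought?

No, 2 to 3 mm is an ordinary spread for clear, round Chlorella virus plaques. Small differences in when each infection starts, and in overlay thickness and lawn density, are enough to produce it. Your duplicates also agree well within counting error.

Take the mean of about 88, divide by the volume plated in ml and multiply by the dilution factor. For example, 0.1 ml of a millionfold dilution would give about 900 million PFU per ml. That is good to roughly 15%, which is plenty for your purpose, so go ahead with the extraction.

Before you do, set aside a little lysate at 4 °C in the dark as your live stock. If the DNA is for sequencing, treat the rest with DNase before opening the particles, then stop the enzyme with EDTA, so that you spend fewer reads on the host.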